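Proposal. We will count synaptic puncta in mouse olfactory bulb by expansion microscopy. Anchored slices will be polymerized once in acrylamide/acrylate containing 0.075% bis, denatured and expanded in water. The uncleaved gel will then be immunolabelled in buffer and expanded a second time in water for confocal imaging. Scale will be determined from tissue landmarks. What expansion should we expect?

Review. Two expansions of an uncleaved gel made me check for chemistry carried between rounds. Reactive groups stranded on one network can attach it to another that is built inside it.

In iterative protocols, leftover bis vinyl groups can do this, probably making expansion smaller or less even, and a monomer-free APS/TEMED bath is used to consume them. This proposal, however, polymerizes only once. Its second expansion simply reverses the shrinkage caused by the staining buffer, and no new network ever forms.

Expect about fourfold overall, as usual for a single gel of this kind. Proceed as proposed, with no quench. After labelling, change the water until the gel stops growing, and divide measured distances by the factor obtained from your landmarks.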